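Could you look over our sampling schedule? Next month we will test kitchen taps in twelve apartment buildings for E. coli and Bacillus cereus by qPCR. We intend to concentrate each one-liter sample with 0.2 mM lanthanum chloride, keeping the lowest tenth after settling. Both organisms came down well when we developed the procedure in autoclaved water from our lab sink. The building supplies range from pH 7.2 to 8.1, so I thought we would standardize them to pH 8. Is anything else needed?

Replace the pH step with bicarbonate addition. Success after autoclaving can disappear entirely in fresh tap water, and pH adjustment within 7 to 9 will not restore it. Too little alkalinity is the likeliest explanation.

1. Collect unautoclaved water from each supply and spike it at 10⁶ to 10⁷ CFU per liter.
2. Prepare replicates with 0, 10 and 20 mM sodium bicarbonate. Expect to adopt 20 mM, or 1.68 g per liter.
3. Once it has dissolved, add 2 mL of 100 mM LaCl₃ per liter. Stir for 20 minutes and leave for 60.
4. Separate the upper 90%, homogenize the floc, and quantify both phases.
5. Calculate capture as 100 × floc copies / total copies, using concentration times volume for each phase. Aim above 60%, because 10% represents no enrichment.

With bicarbonate, expect most B. cereus and upwards of half the E. coli at these levels, but evidence is limited and sparse cells may do worse. Before reporting counts, determine each organism's overall recovery against a spike extracted directly.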